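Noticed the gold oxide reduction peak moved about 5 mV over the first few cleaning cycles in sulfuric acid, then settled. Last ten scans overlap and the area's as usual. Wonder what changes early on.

Most likely the gold surface is just settling. The first cycles strip off adsorbed organics, and each round of oxidation and reduction moves gold atoms around until the surface reaches a repeatable state. Either can shift the reduction peak slightly.

The reference could also account for 5 mV as its junction equilibrates with the acid. If I'm curious, I can overlay the early scans: all features shifting together would suggest the reference, while a change in the shape of the oxidation region would suggest the gold.

With ten overlapping scans and the usual area, nothing needs fixing. I'll rinse and go straight to the next step while the gold is clean.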